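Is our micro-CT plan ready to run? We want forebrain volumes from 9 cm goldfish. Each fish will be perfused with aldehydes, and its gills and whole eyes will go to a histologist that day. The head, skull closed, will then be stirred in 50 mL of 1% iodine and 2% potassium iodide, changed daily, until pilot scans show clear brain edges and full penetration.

You will be outlining soft tissue after soaking all its neighbours in contrast agent, so consider whether any of them will become much more opaque than the target. Such objects filter the weaker photons out of the beam, and reconstruction turns that filtering into dark bands and streaks.

In an iodine-stained fish head, the lenses do this. They load heavily with stain and can make nearby brain read falsely dark, which is why they are normally extracted beforehand.

That requires the lenses to be in the head, however, and yours will leave with the eyes before any iodine is added. There is nothing further to dissect. Keep the skull closed, start with about four days of daily changes, and let your pilot scans set the endpoint as planned.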